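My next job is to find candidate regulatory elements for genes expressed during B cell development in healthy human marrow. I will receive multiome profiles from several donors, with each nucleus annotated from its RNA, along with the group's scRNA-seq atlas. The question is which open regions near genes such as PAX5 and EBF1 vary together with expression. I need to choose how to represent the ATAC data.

Marrow, multiome and an RNA atlas make me think of label transfer. If I were carrying labels through a bridge to ATAC cells, I would pool accessibility into gene activity, since peaks misclassify broad types more often in healthy human marrow with both Seurat and partial least squares.

But these nuclei come annotated, and I have no identities to predict. My question concerns separate regions. A gene-level total would merge intronic elements with the promoter and leave out distant ones.

So I'll follow the normal route. I'll select the B lineage using the existing annotations, count fragments in a peak set shared across donors, and drop peaks detected in very few nuclei. For each gene, I'll correlate expression with accessibility at nearby peaks, comparing against background peaks matched for GC content, width and overall accessibility. Then I'll see whether the links hold across donors. Correlation won't prove regulation, so I'll call them candidates.

I'm keeping the labels as supplied and doing the linking on peaks.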